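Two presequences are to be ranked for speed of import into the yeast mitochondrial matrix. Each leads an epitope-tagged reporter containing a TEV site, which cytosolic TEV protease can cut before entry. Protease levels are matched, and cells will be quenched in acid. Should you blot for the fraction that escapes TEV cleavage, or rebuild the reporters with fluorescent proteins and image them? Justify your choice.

Model answer: Counting uncut molecules assumes that the destination shelters them from the enzyme. With peroxisomes that assumption is unsafe, because cargo enters folded, probably bringing bound protease along, and continued cutting hides differences between tags.

Such a ride requires the complex to survive passage. Matrix proteins, however, are threaded through the TOM and TIM23 channels as unfolded chains. A folded protease cannot pass with them, and it has no presequence of its own.

The blot is therefore suitable, and rebuilding is unnecessary. For each construct, divide the mature, TEV-uncut band by the total reporter signal, keeping detection in the linear range. Average over independent cultures, and rank the presequence with the larger protected fraction as faster.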